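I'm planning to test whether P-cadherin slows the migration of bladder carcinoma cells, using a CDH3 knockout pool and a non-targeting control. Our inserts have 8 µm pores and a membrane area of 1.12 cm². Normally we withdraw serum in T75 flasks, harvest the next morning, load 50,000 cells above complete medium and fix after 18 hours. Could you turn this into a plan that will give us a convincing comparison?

The most useful change is to let the cells form a connected layer on the filter while they starve. Harvesting pulls P-cadherin contacts apart, and your usual load leaves many cells without neighbours. Non-targeting cells in that state may travel as well as the knockout and conceal a real effect.

Multiply your area by 120,000 cells/cm², which gives about 135,000 cells per insert. Rinse them, plate in serum-free medium containing neither insulin nor IGF1, and fill the lower well with the same. Wait 12 hours. Then carry each insert carefully to a well with 10% serum, keep the upper compartment serum-free, and start your 18-hour clock. Calculate knockout over control separately for every experiment.

Whether P-cadherin in bladder cells behaves this way still needs testing, since the supporting work concerns a different protein in melanoma. Check viability at transfer, and fix extra filters then to look for border P-cadherin in controls and for cells already underneath. If the borders are bare, adjust the density or try 24 hours before interpreting equal counts.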